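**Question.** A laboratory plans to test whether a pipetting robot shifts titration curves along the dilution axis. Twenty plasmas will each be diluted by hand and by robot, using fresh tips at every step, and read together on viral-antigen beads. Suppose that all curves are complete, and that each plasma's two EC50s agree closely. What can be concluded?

**Model answer.** Carry-over on tips is a natural suspicion, but they are changed at every step.

EC50 is a position measured relative to a curve's own height, so it hides differences in that height. This matters when ranking antibody levels across donors: on beads, plasmas can plateau orders of magnitude apart, for unknown reasons, and the low ones are overrated.

These twenty may well have very unequal plateaus. However, no donor is being ranked against another. Each plasma is compared with itself, and the question concerns only horizontal displacement, which EC50 measures whatever the height.

The paired EC50s are therefore the right readout. Report their ratios with a confidence interval, and conclude that the robot causes no appreciable shift relative to hand dilution.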